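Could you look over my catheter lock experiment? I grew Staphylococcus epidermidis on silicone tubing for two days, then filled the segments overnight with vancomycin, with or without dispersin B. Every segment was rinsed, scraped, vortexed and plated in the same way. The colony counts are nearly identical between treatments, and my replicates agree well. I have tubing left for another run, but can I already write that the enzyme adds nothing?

For now, write that recoverable CFU did not differ and that disaggregation could have masked killing. Staphylococcal clusters can survive vortexing, and each makes one colony. If dispersin B splits them, fewer survivors can give just as many colonies, however well your replicates agree.

Use the spare tubing for four arms: vehicle (V), enzyme (E), vancomycin (A) and both (C). Plate the lock fluid and rinses too. In mean log10 counts, a positive E − V suggests dispersal, although zero does not exclude it. Estimate (C − A) − (E − V) with its confidence interval. A negative value supports extra killing only if dispersal inflates counts similarly with and without vancomycin.

Above all, put the suspensions you plate under a microscope. If clumping differs, wash out the drug and mildly sonicate half of each sample from every arm. This step needs validating on your material, so confirm that counts plateau, a dispersed control culture is unharmed and particle sizes match. If A and C still agree, you can report no detectable extra killing.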